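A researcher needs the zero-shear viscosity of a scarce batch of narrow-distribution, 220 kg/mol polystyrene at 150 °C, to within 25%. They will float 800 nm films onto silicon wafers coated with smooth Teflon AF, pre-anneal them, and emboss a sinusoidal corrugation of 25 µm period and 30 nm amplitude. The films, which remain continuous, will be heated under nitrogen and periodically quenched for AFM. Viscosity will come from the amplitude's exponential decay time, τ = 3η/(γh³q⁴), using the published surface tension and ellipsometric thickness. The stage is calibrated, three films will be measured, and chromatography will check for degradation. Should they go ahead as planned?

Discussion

First check the geometry. The wavenumber is 0.25 per micrometre, giving qh of about 0.20, so the thin-film approximation introduces an error of roughly 7%, which is tolerable and calculable. The amplitude is under 4% of the thickness, so the decay should be linear. At 800 nm, the film is also far thicker than a polymer coil, making confinement and van der Waals forces negligible.

Next check the timescale. With a surface tension near 0.03 N/m, the formula gives τ of about 0.05 seconds per pascal second of viscosity. A plausible viscosity of a few million pascal seconds means decay over a day or more. That is much longer than chain relaxation or a quench, and the driving stresses are tiny, so the melt should be in its zero-shear regime.

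The remaining question is the lower boundary. The factor h³/3 comes from flow in a liquid that sticks to its substrate. Polystyrene at 220 kg/mol is well entangled, and smooth Teflon AF offers it very little friction, so slip lengths of hundreds of nanometres to micrometres are plausible. To first approximation, a slip length b speeds levelling by a factor of 1 + 3b/h. The inferred viscosity is therefore 25% low when b is only about 90 nm, and nearly five times too low when b is 1 µm. The decay would still be exponential, three equally thick films would agree, and chromatography would show intact chains. Continuity of the films excludes dewetting but says nothing about sliding.

They should change the substrate before using the batch, floating the films onto clean silicon with its native oxide, where adsorbed chains anchor the melt. An immobile layer around 10 nm thick would shift the answer by only about 4%, and films this thick should stay continuous. The size of the slip on Teflon AF is uncertain, but it is very likely to exceed the error budget. On bare wafers, the rest of the plan can proceed as written.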